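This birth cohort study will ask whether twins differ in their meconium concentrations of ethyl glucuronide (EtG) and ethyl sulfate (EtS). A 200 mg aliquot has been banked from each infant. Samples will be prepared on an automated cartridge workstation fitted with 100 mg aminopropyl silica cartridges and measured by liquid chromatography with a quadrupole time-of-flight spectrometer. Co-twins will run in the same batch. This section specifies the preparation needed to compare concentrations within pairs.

Elute EtS first with ammonia in acetonitrile, remove interferences with 1% formic acid in methanol, and only then elute EtG with 3%. A single elution would be easier to program, but methanolic ammonia releases meconium interferences with both analytes, and 5% methanolic formic acid releases them with EtG. Acetonitrile keeps EtG and the interferences bound during the ammonia step, after which dilute acid can separate them. Accurate mass measurement cannot substitute for this, since it does not prevent ion suppression.

Solutions will be made fresh, by volume, and each batch will proceed as follows.

1. Homogenize each aliquot with deuterated standards in 0.5 mL methanol. Add the full 1 mL of acetonitrile, since halving it can cost about half the recovery, and centrifuge.
2. Condition with 1 mL methanol and then 1 mL of 1% aqueous formic acid.
3. Load the supernatant, rinse to waste with 1 mL methanol, and vacuum dry for 3 minutes.
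4. Collect EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
5. Send 1 mL of 1% formic acid in methanol and then 1 mL methanol to waste. Dry for 3 minutes.
6. Collect EtG in a second vial with 1 mL of 3% formic acid in methanol.
7. Evaporate each vial under nitrogen at 50 °C. Pooling wet fractions would form signal-suppressing ammonium formate.
8. Combine the dry residues in 100 µL of 0.1% aqueous formic acid.

Support for this sequence is limited to one laboratory and sorbent brand, so we will first assay all fractions from spiked meconium. Any EtG in the acid wash will prompt a weaker or smaller wash. Matrix effects will be calculated as 100 × (B/A − 1), with B the response of blank extract spiked after cleanup and A the response in solvent. Because they may exceed ±20%, calibration will be matrix-matched.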